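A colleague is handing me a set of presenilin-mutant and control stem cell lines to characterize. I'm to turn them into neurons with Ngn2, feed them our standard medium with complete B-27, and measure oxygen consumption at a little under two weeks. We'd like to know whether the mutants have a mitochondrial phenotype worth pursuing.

I couldn't trust a negative from that design. Such mutants can match controls at day 12 in antioxidant-rich medium, yet show reduced spare capacity in a lower-antioxidant formulation. There, the shortfall appears by day 12 with miR-9/9* and miR-124 co-induction, or by day 20 with Ngn2 only. It isn't consistent from one lab to the next, so I want to see it in our hands.

When doxycycline comes off on day 5, I'll give half the wells of every line our standard medium. The rest will get Neurobasal Plus supplemented with 2% B-27 minus antioxidants, CultureOne and GlutaMAX at 1% each, BDNF and GDNF at 20 ng/mL each, 200 µM ascorbic acid, 300 µM dibutyryl-cAMP and 0.5 µg/mL laminin-511 E8. I'll feed at three-day intervals.

On days 12 and 20, I'll count cells and divide maximal by basal respiration, both corrected for non-mitochondrial consumption.

I'll switch media if a new or larger deficit survives a second differentiation with the controls in good health. Failing that, I'll keep our standard feed.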